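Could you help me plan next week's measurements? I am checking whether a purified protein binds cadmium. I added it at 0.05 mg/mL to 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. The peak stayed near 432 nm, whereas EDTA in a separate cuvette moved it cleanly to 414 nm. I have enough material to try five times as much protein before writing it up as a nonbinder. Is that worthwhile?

A spectrum like yours can arise either because cadmium stays on the dye or because the protein removes it, then binds the freed dye and red-shifts it. Your result is therefore inconclusive, and extra protein would probably worsen any masking.

Repeat at the same protein concentration, adding 0.1% SDS after the 432 nm band forms to suppress dye–protein binding. Look for 414 nm rising and 432 nm falling against a matching protein-free blank. Then add EDTA to the protein cuvette itself. A 414 nm peak there confirms that released dye is visible.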